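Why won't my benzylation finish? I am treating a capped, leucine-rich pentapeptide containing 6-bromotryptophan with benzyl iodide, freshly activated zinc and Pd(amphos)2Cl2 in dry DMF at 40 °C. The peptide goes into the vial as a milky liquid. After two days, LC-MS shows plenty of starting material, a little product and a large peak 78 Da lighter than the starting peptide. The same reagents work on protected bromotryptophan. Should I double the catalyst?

Best answer: That milky liquid suggests undissolved peptide, which in these Negishi couplings goes with stalling and debromination, your lighter peak. Extra catalyst or warming is no dependable rescue. Repeat in anhydrous, degassed 3:2 DMF/DMSO, first checking dissolution at working concentration. The reaction tolerates DMSO but does best with DMF in the majority, so prefer the mixture to neat DMSO. These ratios rest on very little evidence, so compare 3:1 on a small scale if you can. Judge each by its product and debromination peaks separately, because conversion counts both.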